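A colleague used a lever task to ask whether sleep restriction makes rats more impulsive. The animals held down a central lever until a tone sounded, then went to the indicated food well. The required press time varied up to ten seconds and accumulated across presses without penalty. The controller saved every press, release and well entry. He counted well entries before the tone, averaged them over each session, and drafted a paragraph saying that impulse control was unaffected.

The draft claims more than he measured. A rat that releases the lever and quickly presses again may have begun an early response and canceled it. Such cheap, incomplete responses can outnumber completed ones severalfold and differ between groups even when well entries do not.

He should sort releases before the tone into quick re-presses without a well visit and early well entries. Cutoffs for switch bounce and disengagement should be chosen blind to condition and checked on video if available. That check matters because the evidence comes from nose ports, and paws can slip off levers.

Each count should then be divided by the animal's trials, omitting correction trials and retaining multiple events. Having defined short and long holds beforehand, he should test condition, hold length and their interaction for both outcomes, allowing for sex and repeated measures. Session averages can conceal trouble with long waits.

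Until then, he can say only that completed premature responses did not detectably differ. Any rise in releases would also warrant an independent check for hyperactivity.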